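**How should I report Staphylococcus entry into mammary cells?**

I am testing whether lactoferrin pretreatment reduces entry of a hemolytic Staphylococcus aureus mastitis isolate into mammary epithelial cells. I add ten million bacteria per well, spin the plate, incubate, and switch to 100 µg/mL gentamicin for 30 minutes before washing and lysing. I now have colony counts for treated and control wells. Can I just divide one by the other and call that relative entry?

**Best answer**

That ratio works only if essentially nothing outside the cells survived. Suppose true entry is 0.01%, or 1,000 bacteria. A 99.9% kill leaves another 10,000, and any that cling through the washes get counted. Lactoferrin could halve entry while barely moving your ratio.

Short exposures can take far more drug than people expect. For Bordetella bronchiseptica, the requirement can be about 1 mg/mL, against the 100 µg/mL usual for enterics. That estimate comes from a single strain background without a kill curve, so measure what your isolate needs.

1. **Titrate until nothing grows.** This matters most. Add all ten million bacteria to cell-free assay medium containing 0.1, 0.25, 0.5, 1 or 2 mg/mL gentamicin. After 30 minutes at 37 °C, wash out the drug and plate the entire sample, because an aliquot can miss rare survivors. Repeat, and take the lowest dose that always leaves the plates empty.
2. **Infect without the spin.** Your isolate may be cytotoxic, and pressing it onto cells can accelerate damage. Antibiotic leaking in would mimic reduced entry. About 100 bacteria per cell for an hour suits Bordetella, but you may need considerably fewer.
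3. **Treat, then check the cells.** After 30 minutes at your chosen dose, compare lactate dehydrogenase in the medium with uninfected wells. If it is higher, reduce the bacterial load or contact time.
4. **Count.** Wash, lyse with 0.5% Triton X-100 and plate. Percent recovery is 100 × recovered colony-forming units / input colony-forming units.
5. **Estimate background.** Input multiplied by the cell-free surviving fraction should be much smaller than your lowest count.
6. **Check for losses inside.** Add 40–100 nM bafilomycin A1 with gentamicin in matched wells, where a rise suggests lysosomal killing during that step. Also image internal and surface bacteria separately, as high doses might penetrate cells.

Once those checks pass, divide treated recovery by control recovery.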